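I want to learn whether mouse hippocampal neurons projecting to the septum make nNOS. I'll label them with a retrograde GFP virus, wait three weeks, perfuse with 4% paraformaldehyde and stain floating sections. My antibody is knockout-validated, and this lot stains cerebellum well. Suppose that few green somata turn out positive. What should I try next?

Most people would blame the antibody, but its validation and the cerebellar staining argue against a bad reagent.

Look instead at what reaches the target before the probe does. An earlier treatment can obstruct the very site that you need to detect. Coating a lipid-spotted membrane with blocker, for instance, can erase real protein binding, possibly because the blocker gets there first and covers the lipids.

Your first arrival is the fixative, which probably masks nNOS. Sparse staining could therefore lead you to dismiss a real source of nitric oxide in this pathway.

Try fresh tissue fixed briefly in 1% paraformaldehyde, omitting the 4% perfusion. Don't count on a shorter 4% post-fix to rescue it. As an untested starting range, immerse blocks for one, two or four hours at 4°C, and wash promptly. Stain 4% tissue in the same batch, since masking should show as higher overlap after 1%. Light fixation also reveals nNOS in pyramidal cells and their dendrites, so use thin confocal planes to place the signal inside each green cell. Inspect its processes too, as they can stain when the soma doesn't.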